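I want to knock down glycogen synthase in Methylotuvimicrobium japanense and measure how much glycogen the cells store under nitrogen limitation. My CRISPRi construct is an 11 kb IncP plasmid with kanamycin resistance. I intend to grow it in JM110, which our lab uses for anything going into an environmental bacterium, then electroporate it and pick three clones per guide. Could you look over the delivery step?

The usual approach is to use unmethylated DNA, such as JM110 provides, in the hope of dodging restriction, but in this genus that can cost you every transformant. In M. alcaliphilum, a plasmid that yields colonies from Dam⁺ Dcm⁺ TOP10F yields none from hosts lacking Dcm or both methylases, presumably because the marks are absent. Yet TOP10-derived DNA fails in M. buryatense, so neither relative settles the choice for yours.

Prepare one guide construct in both TOP10F and JM110. Borrow the M. alcaliphilum conditions as a first attempt, washing the cells in autoclaved Milli-Q water, pulsing at 1.8 kV in a 1 mm cuvette and recovering for 12 hours. Give parallel aliquots 1 µg of either preparation or no DNA, and do this three times. Spread the whole of each recovery on kanamycin, since colonies may be scarce, particularly with a plasmid this large.

If both sources fail, try conjugation. Otherwise, make the remaining guide plasmids in whichever host repeatedly gives more colonies, and take your glycogen clones from those transformations.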